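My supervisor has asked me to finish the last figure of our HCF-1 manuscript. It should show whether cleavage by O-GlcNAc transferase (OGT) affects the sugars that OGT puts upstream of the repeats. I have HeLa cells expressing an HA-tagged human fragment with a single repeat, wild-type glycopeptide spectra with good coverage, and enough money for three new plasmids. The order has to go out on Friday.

I should make the main uncleavable construct a docking mutant, with alanines at repeat threonines 17, 19, 21 and 22 and glutamate 10 left alone. Plasmid two will drop the entire repeat as a cross-check. Neither should starve the upstream region of OGT, since it attracts the enzyme on its own.

Plasmid three can be glutamate to glutamine, purely to look for trapping. Resting the figure on it would be a mistake. OGT grips that uncuttable repeat harder and probably gets stuck, so sugar levels can sink even if cleavage is irrelevant.

I'll blot for cleavage and run binding assays with UDP-GlcNAc, without which I'd miss the stronger grip. For one upstream peptide, I'll plot each glycoform over the sum of all forms, unmodified included, giving wild-type precursor and product their own bars.

If only glutamine stands apart, I'll report a mutation artifact and little role for cleavage. If plasmids one and two move together, I can't separate cleavage from recruitment. The artifact's size is uncertain, so I need independent transfections to gauge my noise.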